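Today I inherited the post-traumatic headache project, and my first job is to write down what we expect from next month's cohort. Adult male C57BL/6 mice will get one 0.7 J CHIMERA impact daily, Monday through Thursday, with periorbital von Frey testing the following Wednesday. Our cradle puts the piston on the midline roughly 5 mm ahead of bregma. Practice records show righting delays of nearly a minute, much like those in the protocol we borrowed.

With the cradle as it stands, I predict thresholds close to sham. It is tempting to borrow the published allodynia along with the energy and schedule, but I should only borrow an effect from a matching impact site. Over bregma I would expect a clear fall, somewhat under a gram. This far forward I expect little or none, even though the piston lands nearer the skin we test.

The righting delay does not change my forecast. It reflects loss of consciousness, which both sites produce about equally. Innervated sutures and vessels near bregma, or different head motion, might explain the difference in sensitization, but those ideas are untested.

Since we need the headache phenotype, I will do the following.

1. I will reset the cradle to center impacts over bregma, fix head position using external landmarks and ink the piston to verify contact.
2. I will pilot sham, bregma and the current position, using equal energy for both impact groups and a blinded tester.
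3. I will fit threshold = sham mean + site effect and estimate bregma minus anterior directly, with a confidence interval. One significant comparison with sham and one nonsignificant comparison would not establish that the sites differ.
4. I will score grimace around day five and measure trigeminal ganglion Egr1 around day seven. Brain Gfap, Aif1 and Cd68 will not suffice, since glial expression can rise without allodynia.
5. I will size the main cohort from the effect and variability at our chosen site.
6. If righting is delayed but thresholds do not move, I will recheck placement before changing energy or doubting the filaments, keeping a bregma group as the positive control.

My forecast rests on sparse evidence in males at one time point. I cannot name an exact boundary, or exclude small, earlier or later changes or spontaneous pain after forward hits. Females, other energies and other devices would need retesting.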